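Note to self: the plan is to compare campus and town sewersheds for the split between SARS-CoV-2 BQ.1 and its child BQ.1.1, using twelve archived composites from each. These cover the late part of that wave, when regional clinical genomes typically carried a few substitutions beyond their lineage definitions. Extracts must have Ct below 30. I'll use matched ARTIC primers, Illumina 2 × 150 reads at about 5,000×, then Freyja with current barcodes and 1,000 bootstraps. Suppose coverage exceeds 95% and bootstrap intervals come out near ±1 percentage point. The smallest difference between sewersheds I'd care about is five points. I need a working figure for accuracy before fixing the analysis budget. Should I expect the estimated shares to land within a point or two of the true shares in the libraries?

Read sampling is a small source of error here. At 5,000×, an allele near 50% has a standard error of about 0.7 points, so narrow bootstrap intervals are unsurprising. They measure stability under resampling, however, and take the barcodes as correct.

Limited template could add noise even below Ct 30, but that mainly separates the library from the sewage, whereas the target here is the library itself. Matched primers and broad coverage likewise reduce concern about unequal amplification and dropout.

The harder issue is how little distinguishes parent from child. Their split rests on very few sites, notably spike R346T, so 95% genome coverage adds little, and short reads generally cannot link those sites to distant lineage markers. A few extra substitutions scattered randomly over 30,000 bases would hit a given site in only about one genome in 10,000, which is negligible. But substitutions were not random in that wave. R346T was strongly selected and arose repeatedly, both within BQ.1 and in other circulating lineages. Current barcodes account for designated carriers, but undesignated ones can be misassigned, and closely related descendant barcodes can trade abundance in the fit.

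Little of this is needed to matter. Assuming a parent share of 40%, misassigning one parent genome in twenty moves two points, and one in eight moves five. Nothing stated excludes those rates, and the bootstrap would not reveal them. Nor must the error cancel between sewersheds, since a campus transmission cluster could enrich one unusual genotype, and that bias could persist across all twelve composites.

Accuracy within a point or two should therefore not be assumed. That judgment is fairly firm, although the actual error is uncertain. Budget provisionally for about five points per share, enough to rival the difference of interest, and refine that figure by running Freyja on simulated mixtures of real regional genomes, with their extra substitutions retained, at known proportions.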